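Read hastily, a negative PCR from a sheep's nasal swab means that no mycoplasma DNA was collected. Yet the same extract may turn positive when diluted tenfold. Something purified along with the target, possibly the mass of other DNA, was preventing amplification.

Dilution does not always expose such trouble. Small solutes in blood plasma restrain the protease Alcalase even in dilute digests, and the shortfall shows when dialysed plasma is run alongside. What the cases share is a reaction hindered by other contents of the material it is meant to act on.

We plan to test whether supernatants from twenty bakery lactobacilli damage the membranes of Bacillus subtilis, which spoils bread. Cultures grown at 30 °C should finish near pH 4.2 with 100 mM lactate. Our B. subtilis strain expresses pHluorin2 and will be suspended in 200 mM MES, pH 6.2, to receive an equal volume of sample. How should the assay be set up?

Once again, a complex mixture meets the detecting system directly. The antimicrobial is the target, the fluorescent cells replace the enzyme, and fermentation acid is the likely interferent. Useful strains could be overlooked.

In Listeria, acidic, lactate-rich supernatant can dim pHluorin2 and erase both excitation peaks at this same buffer strength. The 400/480 nm ratio can then mislead in either direction, which the enzyme examples would not predict. As the mechanism is unknown, the effect in Bacillus is a suspicion to be tested. Diluting or dialysing could sacrifice the antimicrobial, so pH is the thing to change.

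First compare full excitation scans of cells given raw supernatant, supernatant adjusted to pH 6.2 with NaOH, and sterile medium. If the problem carries over, the peaks should vanish with raw samples and persist with adjusted ones. Verify that a fully permeabilised control retains both. Then screen neutralised supernatants, reading 520 nm emission after excitation at 400, 440 and 480 nm. Trust a ratio only when the 440 nm signal is below the average of its neighbours.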